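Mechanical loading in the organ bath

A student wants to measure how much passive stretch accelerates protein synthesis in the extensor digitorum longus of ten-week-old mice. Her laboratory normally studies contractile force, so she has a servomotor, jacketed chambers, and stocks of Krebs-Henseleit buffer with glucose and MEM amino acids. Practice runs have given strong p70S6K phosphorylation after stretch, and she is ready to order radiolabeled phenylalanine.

She should first change the bath to high-glucose DMEM (25 mM glucose). Krebs-Henseleit buffer, even with 25 mM glucose and 1× MEM amino acids, can support mTOR activation while concealing the whole synthesis response. Her practice blots therefore cannot establish that it is suitable.

Muscles are equilibrated at optimal length for 30 minutes in DMEM at 37 °C, gassed with 95% O₂/5% CO₂. They then receive 90 minutes of intermittent 15% stretch while controls rest, with fresh medium every half hour. The last change contains 2.7 mM total phenylalanine and 10 µCi/mL ³H-phenylalanine, and a sample is kept for counting. Synthesis equals the cpm per mg of washed, acid-precipitated protein, divided by the product of medium cpm per nmol phenylalanine and 0.5 hours.

Because the evidence for this choice comes from one laboratory, a pilot should establish that incorporation itself rises. The blots must also be repeated in DMEM. Enriching the old buffer with a favorite nutrient is no dependable shortcut, as the ingredient that matters has not been identified.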